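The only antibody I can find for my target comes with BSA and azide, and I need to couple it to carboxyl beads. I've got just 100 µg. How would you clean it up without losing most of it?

I'd use a small Protein A or G spin purification, followed by one desalting step. BSA competes for the activated carboxyl groups and azide interferes with the coupling, so both need to go. Desalting or dialysis alone leaves the BSA, and even 100 kDa filters separate it poorly.

1. Choose Protein A for rabbit IgG, or Protein G for mouse IgG1, rat, goat or sheep. Use only about 20 µL of settled resin to keep the elution small.
2. Bind the antibody in PBS for 30 to 60 minutes with gentle mixing.
3. Wash four or five times with 400 µL of PBS.
4. Elute with three 40 µL portions of 0.1 M glycine, pH 2.7, about a minute each, into tubes containing 4 µL of 1 M Tris, pH 8.5.
5. Pool the fractions containing protein and exchange into your coupling buffer, typically 25 to 50 mM MES at pH 5 to 6, using a spin desalting column rated for that volume. Glycine and Tris also compete for coupling, so a second pass is worthwhile if recovery allows.
6. Measure A280, taking 1.4 as 1 mg/mL, and couple the same day. Recovering 60 to 80 µg would be a reasonable result.

Use low-binding tubes and keep the flow-through until you've confirmed recovery. A rehearsal with cheap IgG of the same species and isotype, spiked with BSA, is good insurance. Then couple a small batch first, starting around 5 µg per million beads for Luminex types or 20 µg per mg for typical magnetic beads.

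A commercial BSA removal kit is a good alternative if the antibody is acid sensitive or binds Protein A and G poorly. You could also skip cleanup by loading it onto anti-species beads, provided they won't bind your detector. Before starting, ask the supplier about a carrier-free version, as these are often available on request.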